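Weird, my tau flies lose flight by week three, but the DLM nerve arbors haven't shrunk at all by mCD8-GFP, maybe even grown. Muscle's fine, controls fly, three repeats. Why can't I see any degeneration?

You may be missing it because mCD8-GFP only shows membrane. In aging flies that fly poorly, DLM arbors often hold their length or grow while their synapses deteriorate, though the direction varies with genotype. Compensatory sprouting is an untested explanation, and accumulating GFP can also make arbors look bigger.

- Most likely, the synapses are failing within the arbor. Stain for HRP, Synapsin and postsynaptic dPak at weeks one and three, adding Brp for active zones. Identify boutons by HRP alone so you include those that have lost markers, then score the percentage positive for each. Puncta per length can mislead, since growth alone lowers it. A steeper decline than in background-matched controls supports synapse loss, while vesicle proteins piling up in axons suggest a transport defect.
- The fault could be upstream, especially with a broad driver. Look for vacuoles in the thoracic ganglion, and try restricting tau to motor neurons.
- Your measurement could be hiding damage, because swellings inflate GFP area. Trace branch length blind in the HRP channel at a fixed position and depth, and score beading and breaks separately.

Tau can also impair transmission before structure changes, and marker loss alone doesn't prove functional failure. To locate the fault, record from the DLM while stimulating the giant fiber, then the motor neurons directly. Failure to follow trains with both implicates the motor neuron or junction, whereas failure only through the giant fiber puts it upstream.

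Start with the staining and age some flies to week five, though retraction may never follow. Flight loss with preserved arbors across three repeats is a result worth reporting in itself.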